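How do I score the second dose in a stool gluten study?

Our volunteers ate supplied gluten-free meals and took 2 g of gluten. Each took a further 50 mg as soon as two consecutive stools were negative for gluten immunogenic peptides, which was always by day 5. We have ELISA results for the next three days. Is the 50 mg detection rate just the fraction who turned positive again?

Best answer: After gram doses, stool gluten peptides can vanish for several days and return a week or more after ingestion, at concentrations resembling a fresh small dose. Your two negatives therefore don't establish washout.

Time each positive from both doses, allowing 0.5–3 days for 50 mg and 0.5 to at least 8 days for 2 g. Score positives inside both windows "indeterminate, possible carryover". Everyone's windows overlap here, so report that your design cannot isolate the 50 mg dose. These windows rest on little evidence, so check them in volunteers given only 2 g.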